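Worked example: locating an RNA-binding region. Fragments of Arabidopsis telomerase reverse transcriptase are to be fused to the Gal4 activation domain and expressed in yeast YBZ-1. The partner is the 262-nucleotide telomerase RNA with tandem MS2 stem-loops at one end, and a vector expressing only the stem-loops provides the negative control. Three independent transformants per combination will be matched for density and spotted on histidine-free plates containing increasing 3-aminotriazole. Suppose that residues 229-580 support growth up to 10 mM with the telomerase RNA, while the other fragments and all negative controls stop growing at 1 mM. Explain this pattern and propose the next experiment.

Let's trace the signal first. In YBZ-1, a LexA–MS2 coat protein fusion holds the tagged RNA at the HIS3 promoter. A fragment that binds the RNA brings in the Gal4 activation domain, and the extra His3 overcomes 3-aminotriazole. The stem-loop control shows that 229-580 does not activate alone or through the tag, while the other fragments show that the RNA does not activate by itself.

Now suppose our conclusion proved wrong despite those controls. Could the tag have misfolded the RNA or blocked access? That would mainly hide interactions, as would poor expression of a fragment. To explain our positive, it would have to create a new site good enough to support growth at ten times the background inhibitor concentration. That is unlikely for self-contained hairpins at one end, so we need only avoid declaring the other fragments incapable of binding.

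The other blind spot is what the fragment recognises. It might grip many long structured RNAs, or be bridged by a yeast protein, and the stem-loops alone would reveal neither. Bridging is the less economical explanation, since this stretch lies ahead of the catalytic domain, where TERT proteins carry their RNA-binding domain. Some general RNA affinity is plausible, but that would limit our claim of specificity without moving the binding region.

We therefore read the pattern as showing that residues 229-580 contain an RNA-binding region sufficient to associate with telomerase RNA in yeast. Next, we should purify that fragment and titrate it against untagged telomerase RNA in a gel-shift or thermophoresis assay, comparing competition by unlabelled telomerase RNA with an unrelated structured RNA of similar length. Binding with preferential self-competition would establish a direct, selective interaction independent of the tag. We can then narrow both binding sites with protein truncations and RNA deletions.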